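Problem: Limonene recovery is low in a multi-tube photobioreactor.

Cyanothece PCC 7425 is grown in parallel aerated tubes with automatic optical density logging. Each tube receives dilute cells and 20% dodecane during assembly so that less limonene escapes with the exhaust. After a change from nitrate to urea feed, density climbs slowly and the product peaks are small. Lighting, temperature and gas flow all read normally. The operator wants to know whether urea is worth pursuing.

Blaming the whole shortfall on urea would understate what that feed can deliver. Urea does yield less, at best around half as much as nitrate, but sparse cells using it are also vulnerable to an overlay they would otherwise tolerate.

Restart with the solvent left out, and introduce it through a port after about 72 hours. The exhaust probably carries off little limonene while biomass is low. An early check to growth, by contrast, depresses production long afterward.

To confirm the diagnosis, assign triplicate tubes to solvent at assembly, solvent on day three and no solvent, using successive runs if necessary. Repeat with 2 mM nitrate replacing every 1 mM urea, and hold aeration constant. Within each feed, calculate growth with solvent divided by growth without it. A low ratio on urea that rises with the delay implicates the overlay. Ratios near one point elsewhere.

Select the schedule by total limonene recovered per culture volume. Support for three days is narrow, and bubbling increases evaporation, so measure the benefit in your own reactor.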